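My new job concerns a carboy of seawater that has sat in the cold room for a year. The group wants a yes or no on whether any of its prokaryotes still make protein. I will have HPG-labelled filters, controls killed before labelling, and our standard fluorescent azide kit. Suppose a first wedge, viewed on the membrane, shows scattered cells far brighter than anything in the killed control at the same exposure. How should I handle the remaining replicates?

Old seawater makes me think about missed cells. In Southern Ocean samples, standard azide picks up only around half as many active cells as the picolyl azide and copper protectant formulation. If I owed the group a percentage for a sluggish community, I would use that formulation on unembedded filters and move the cells onto gelatine-coated glass.

But the question is whether any cells are active, and under my supposition some already stand well clear of the killed control. Finding additional faint ones could not change that answer. A new kit and a transfer step would only add cost and handling.

So I'll click the remaining wedges with standard azide according to the kit instructions, rinse them, counterstain with DAPI and view them on the membrane. Live and killed wedges will get identical treatment and one fixed exposure, and I'll make sure the bright spots coincide with DAPI-stained cells. I'll save paired images and report that the carboy still contains cells making protein.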